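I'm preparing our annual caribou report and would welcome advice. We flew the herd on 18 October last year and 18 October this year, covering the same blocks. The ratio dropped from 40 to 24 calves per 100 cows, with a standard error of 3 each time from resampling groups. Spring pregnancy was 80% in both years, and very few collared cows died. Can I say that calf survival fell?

Yes, your data support that. Trouble arises when flights fall at different points in autumn, because ratios can drift upward as the season advances, perhaps as mothers rejoin visible groups. Both of yours were on 18 October, so compare them directly.

The drop is 16 calves per 100 cows. Its standard error is the square root of (3² + 3²), or about 4.2, giving a 95% interval of roughly 8 to 24. Sampling noise is an unlikely explanation.

For survival to mid-October, divide calves per cow by the pregnancy proportion. That gives 0.40/0.80 = 0.50 last year and 0.24/0.80 = 0.30 this year. Your low cow mortality suits this calculation. Resample the spring data along with the autumn groups to get intervals, and remember that missing barren cows in spring would make the survival estimates too low.

Grouping can still differ between years on the same date, so glance at your group sizes and field notes. If nothing stands out, report the decline with its interval and no date adjustment.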